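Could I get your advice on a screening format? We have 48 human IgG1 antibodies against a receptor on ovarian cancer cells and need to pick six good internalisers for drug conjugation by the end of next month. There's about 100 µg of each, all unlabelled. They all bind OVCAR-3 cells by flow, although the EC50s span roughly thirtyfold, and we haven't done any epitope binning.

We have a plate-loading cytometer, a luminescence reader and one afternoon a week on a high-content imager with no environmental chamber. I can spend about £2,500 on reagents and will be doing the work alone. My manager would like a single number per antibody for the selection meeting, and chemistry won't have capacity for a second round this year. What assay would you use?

I'd use a secondary-conjugate killing assay, since it measures payload delivery without labelling your antibodies.

1. Buy an anti-human Fc Fab conjugate matching your intended linker and payload. Monovalent Fab avoids artificial crosslinking.
2. Seed 3,000 OVCAR-3 cells per well in 96-well plates. Next day, add eight fourfold antibody dilutions from 10 nM in duplicate, with Fab fixed at around 20 nM.
3. Read CellTiter-Glo after five days, then repeat independently.

Pilot first with isotype, Fab-only and positive controls, and price the Fab, switching to 384 wells if necessary.

Give your manager the area over the viability curve. Because this partly reflects affinity, check the top twelve for internalisation and cross-competition by flow, then choose six covering several epitopes. If the conjugate is unaffordable, screen by flow with a pHrodo-labelled Fab.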